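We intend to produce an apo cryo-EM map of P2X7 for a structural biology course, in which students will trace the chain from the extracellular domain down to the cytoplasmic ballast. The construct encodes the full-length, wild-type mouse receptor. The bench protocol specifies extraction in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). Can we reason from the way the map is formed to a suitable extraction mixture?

Reconstruction averages aligned particles, so tracing the ballast requires enough particles in which it is ordered.

We therefore want an extraction known to deliver such particles for our species.

For human P2X7, low-CHS preparations can leave the cytoplasmic domain faint while everything else resolves. The reason is uncertain, but 40 mM DDM with about 17 mM CHS gives maps containing it and is the starting choice there.

Our receptor is mouse, which already gives a complete map at 8 mM. It follows that we extract in 40 mM DDM with 8 mM CHS, as written.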